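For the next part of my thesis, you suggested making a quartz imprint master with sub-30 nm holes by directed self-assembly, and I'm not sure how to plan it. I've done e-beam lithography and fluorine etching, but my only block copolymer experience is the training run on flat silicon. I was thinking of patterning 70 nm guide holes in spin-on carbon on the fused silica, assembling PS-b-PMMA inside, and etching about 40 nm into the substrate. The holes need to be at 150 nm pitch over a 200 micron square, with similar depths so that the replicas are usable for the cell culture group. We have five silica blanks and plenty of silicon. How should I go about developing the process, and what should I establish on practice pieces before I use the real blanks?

Develop the assembly on silicon and the etch on thermal oxide, then use one blank for rehearsal. I'd put 5 to 10 nm of chromium under the carbon as a hard mask, provided you have a chlorine/oxygen etch. It reduces charging and makes depth less dependent on when each hole opens.

Start with 60 to 80 nm of carbon, patterned through a thin oxide mask, and write guides from 55 to 85 nm at your real pitch. Use PMMA cylinder-forming polymer with a 35 to 40 nm period. Compare surfaces with and without a random copolymer brush, try three fills without overflowing the guides, and anneal at 220 to 240 °C for 5 to 10 minutes under nitrogen. Remove the PMMA with deep UV and acetic acid.

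Give practice pieces your real guide floor, whether chromium or oxide. A styrene-rich brush can make carbon PS-wetting yet leave oxide PMMA-wetting. PMMA then coats the floor, and its attached polystyrene can form a plug tens of nanometers thick under the hole. Chromium may differ, so measure the residue and check that your mask will survive clearing it.

Before using silica, establish a guide size window giving single holes, an oxygen breakthrough time that clears any polystyrene floor, and the depth from a timed fluorine etch series. Cleave long practice arrays for cross sections, since AFM tips may not reach bottom. Make a trial replica with a release coating too, remembering that it will have pillars.

On the rehearsal blank, recheck dose, bake and etch rate across several fields, because silica heats and charges differently. If assembly stalls, direct e-beam writing into the same chromium is realistic at this pitch and area.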